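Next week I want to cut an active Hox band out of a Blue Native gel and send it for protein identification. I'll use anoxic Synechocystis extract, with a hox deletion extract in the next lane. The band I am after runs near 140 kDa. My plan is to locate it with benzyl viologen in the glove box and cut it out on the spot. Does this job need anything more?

An activity stain shows only the forms that produce enough color with the dye and gas supplied. That matters when calling a form absent, since benzyl viologen in glove box gas misses the 210 kDa Hox band seen under pure hydrogen. My target, though, is the 140 kDa band, which stains well in the box when extracts stay anoxic. I am making no claim about missing forms. I'll use 1 mM benzyl viologen there as planned, confirm that the deletion lane lacks the band, and cut it out.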